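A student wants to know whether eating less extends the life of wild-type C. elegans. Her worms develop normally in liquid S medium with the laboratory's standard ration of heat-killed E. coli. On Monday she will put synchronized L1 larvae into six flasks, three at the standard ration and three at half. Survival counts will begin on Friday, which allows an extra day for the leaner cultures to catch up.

**1. What is wrong with the usual allowance of an extra day?**

It assumes that less food merely slows growth. Heat-killed food can leave so little margin that halving it sends larvae into dauer arrest, probably because heating destroys essential nutrients. Live bacteria can allow roughly thirtyfold dilution. Friday may bring only a few adults, and these would be a biased cohort.

**2. How should she set up the flasks?**

She should raise every larva on the proven ration, wash the young adults, and only then divide them between full and half rations. She should confirm adulthood in every flask before counting survival.

**3. What if restriction must begin at hatching?**

Evidence for the twofold limit is thin, so she should test her batch at 200, 100, 75, 50 and 25 percent of standard beside matched live-food cultures, keeping heating, storage and worm density fixed. She should record the fraction of adults daily for a week and confirm suspected dauers by survival in 1 percent SDS. Only rations at which nearly all larvae mature belong in the experiment.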